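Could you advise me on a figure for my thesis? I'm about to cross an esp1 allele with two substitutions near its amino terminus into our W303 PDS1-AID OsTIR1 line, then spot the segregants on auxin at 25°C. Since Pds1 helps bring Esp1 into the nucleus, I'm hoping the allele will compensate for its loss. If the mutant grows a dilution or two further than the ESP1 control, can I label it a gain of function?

That result would more likely mean reduced function. Your degron cells grow badly on auxin because they have too much separase activity, and reasoning as though they were nulls short of nuclear Esp1 gets the direction backwards. Phosphomimetic ESP1-3D makes such cells sicker, and non-phosphorylatable esp1-3A partly rescues them, provided CDC55 is present. In pds1Δ, both are harmful.

The most useful addition to your figure is a calibration panel. Transform the parent with wild-type ESP1 on a centromeric plasmid, and separately with empty vector. Keep the cultures under selection, then spot a ten-fold series at 25°C on plates with and without 500 µM indole-3-acetic acid. Borrow a known mild hypomorph, if you can, to show the opposite direction.

Should the plasmid rescue, separase is probably limiting and my reading won't apply. Should it do nothing, leave the allele unclassified. Spots cannot exclude a change in binding or localization, so word the legend as an inference. If the plasmid worsens growth only on auxin and your allele improves it, write "probably less active."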